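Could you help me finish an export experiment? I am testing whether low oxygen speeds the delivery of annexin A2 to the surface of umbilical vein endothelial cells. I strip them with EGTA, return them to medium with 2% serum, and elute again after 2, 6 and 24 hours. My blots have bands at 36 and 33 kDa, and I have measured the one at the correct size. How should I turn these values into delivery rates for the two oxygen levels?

First repeat the time course with both 30 µM fresh chymostatin and 0.66 µM α2-antiplasmin present from the moment recovery begins. Your 36 kDa values count only protein that escaped cleavage, so a change in proteolysis could pass for a change in delivery. A chymotrypsin-like activity, probably from your serum, and plasmin both yield fragments near 33 kDa. Stopping just one leaves the other cutting.

At each oxygen level, include untreated and single-inhibitor wells, because this approach has only qualitative support from one line. Use a C-terminal antibody, with lysate of stripped cells as the size reference. Quantify once the doubly treated lanes show barely any signal below 36 kDa, then compare the early slopes of signal per cell against time.

Also account for release, since plasmin inhibitors, even in this combination, can increase shedding of membrane-bound annexin A2. Clear the medium at 2,000×g for 5 minutes, pellet membranes at 17,000×g for 30 minutes and blot them. Report your slopes as net surface accumulation under inhibition, with the released pool alongside.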